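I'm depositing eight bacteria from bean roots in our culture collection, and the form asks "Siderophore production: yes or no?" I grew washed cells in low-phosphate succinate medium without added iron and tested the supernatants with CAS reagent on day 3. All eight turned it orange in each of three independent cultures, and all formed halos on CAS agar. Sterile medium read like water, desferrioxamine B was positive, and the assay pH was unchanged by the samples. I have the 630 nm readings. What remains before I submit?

You can enter "yes" for all eight and submit with the data you have.

A single growth medium becomes a problem when you want to call a strain negative or place it below another. Succinate can make a capable producer look inactive, glucose can do the same to a different strain, and low phosphate can reduce output. Those decisions call for parallel cultures on different substrates. Your form asks only whether production occurs, and every isolate is already positive. A higher or lower titer on glucose would leave each answer unchanged.

Finish the records as follows.

1. Match each absorbance to the sterile-medium blank from the same run, using the readings taken after the color had stabilized.
2. Calculate percent siderophore units as 100 × (blank − sample)/blank. You do not need a concentration curve for a yes-or-no entry.
3. Record the mean and range of the three cultures for each isolate. Mark any readings where the reagent was fully decolorized as saturated. They still count as positive.
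4. Attach the control results. The agreement between medium and water shows that the medium did not cause the change, the steady pH excludes a pH artifact, and desferrioxamine B shows that the reagent responded properly.
5. List the agar halos as supporting observations, with photographs if you took them.
6. Give the medium recipe, incubation temperature and sampling day, so that anyone ordering a strain can reproduce the result.
7. In the comments field, write: "Positive by liquid CAS assay after three days in low-phosphate succinate medium without added iron, and positive on CAS agar."

Keep the description to that claim. CAS detects iron-binding activity without identifying the compound, and these readings do not establish which isolate could make the most. Neither point holds up your deposit.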